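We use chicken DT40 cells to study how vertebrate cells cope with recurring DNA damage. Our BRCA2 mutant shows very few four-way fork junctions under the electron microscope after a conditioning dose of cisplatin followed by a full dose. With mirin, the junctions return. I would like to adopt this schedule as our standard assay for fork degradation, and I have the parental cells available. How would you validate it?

Start by establishing that this schedule causes degradation at all. Conditioning may encourage PRIMPOL repriming, leaving few reversed forks to destroy. Mirin could still restore junctions, because it also acts on the gap-forming pathway and may redirect forks. That explanation is tentative and rests on few cell lines, so check your own.

Pulse the mutant with IdU for 20 minutes, followed by CldU and cisplatin for 60 minutes. Compare IdU tracts on dual-labeled fibers with and without conditioning and mirin, alongside untreated cells. The full dose alone should produce shortening that mirin prevents.

For microscopy, leave mirin out and compare conditioned and unconditioned cultures of both lines after the full dose. The parental pair matters most, because intact protection lets you see changes in formation. Plan enough repeats for a small effect. Score internal daughter-arm gaps as well, and verify them with S1 nuclease on fibers.

Adopt the schedule if conditioned mutants show tract shortening that mirin rescues. If their tracts stay long while gaps accumulate and parental reversal declines, your assay probably reports suppressed formation, although limited resection remains possible.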